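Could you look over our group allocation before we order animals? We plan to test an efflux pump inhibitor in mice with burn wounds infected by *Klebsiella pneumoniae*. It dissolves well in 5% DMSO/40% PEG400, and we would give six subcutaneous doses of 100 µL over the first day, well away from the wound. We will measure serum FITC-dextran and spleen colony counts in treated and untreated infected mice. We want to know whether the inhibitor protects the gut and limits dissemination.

Add a group that gets all six injections without the inhibitor, at the same volume and site, and make it your main comparator. In burned mice with *Pseudomonas aeruginosa*, frequent dosing with this vehicle lowers spleen counts and cuts gut leak by around half. Injecting away from the wound is no safeguard. The effect isn't established for *Klebsiella*, but if it occurs, your present design would award it to the inhibitor.

First run infected mice without any drug in three arms: vehicle, saline dosed identically, and no injections. Use enough to detect a change in your primary endpoint that you would care about. The saline is there because the benefit could come from either fluid or solvents.

If the arms are clearly close, carry on. If both liquids help equally, fluid is the likely explanation, so carry on with matched volumes. If vehicle meaningfully outperforms saline, try 10–20% w/v aqueous 2-hydroxypropyl-β-cyclodextrin, checking solubility and repeating the pilot, since it may not be inert either. Then size the main experiment from the disease remaining under your chosen vehicle.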